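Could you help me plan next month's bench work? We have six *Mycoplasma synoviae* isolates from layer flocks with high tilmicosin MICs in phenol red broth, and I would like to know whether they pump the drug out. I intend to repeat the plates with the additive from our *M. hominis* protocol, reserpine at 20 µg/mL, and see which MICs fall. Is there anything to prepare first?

First find a dose your isolates tolerate. That borrowed concentration inhibits *M. hyopneumoniae* by itself, and delayed acidification can masquerade as restored susceptibility. In that species, limited evidence indicates that 5 µg/mL spares growth yet can cut macrolide MICs several hundredfold. Yours needs its own check.

Grow antibiotic-free cultures with 0, 5, 10 and 20 µg/mL reserpine in equal solvent. Keep the highest dose that changes color on time, going lower if all lag. Confirm that daily colony counts match the control for four days, then compare MICs at that dose.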